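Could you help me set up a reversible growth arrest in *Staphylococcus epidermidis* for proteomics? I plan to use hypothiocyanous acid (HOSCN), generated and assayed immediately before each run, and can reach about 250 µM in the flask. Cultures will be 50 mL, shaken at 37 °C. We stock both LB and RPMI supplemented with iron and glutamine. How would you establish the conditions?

Decay during storage needn't trouble you, as each batch will be fresh.

Your real constraint is having little room to raise the dose. When that is so, the growth medium can decide whether anything happens, since it may change both the agent's persistence and the cells' tolerance. Judging by one ingredient misses much of this. You could pick RPMI for its scarcity of reduced thiols, see no arrest, and wrongly abandon a workable experiment.

In *S. aureus* COL, LB is actually the more sensitive setting: 135–250 µM stalls growth for one to two hours, while 250 µM hardly delays it in supplemented RPMI. Nobody knows why, so for your species this is only a lead.

Begin in LB with 0, 95, 135, 175 and 250 µM, using three cultures at an OD540 of 0.5 and equal addition volumes. Alongside, run RPMI at 0 and 250 µM from the same batch. Follow growth for four hours, and adopt the medium and dose whose arrest outlasts your sampling without lowering viable counts.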